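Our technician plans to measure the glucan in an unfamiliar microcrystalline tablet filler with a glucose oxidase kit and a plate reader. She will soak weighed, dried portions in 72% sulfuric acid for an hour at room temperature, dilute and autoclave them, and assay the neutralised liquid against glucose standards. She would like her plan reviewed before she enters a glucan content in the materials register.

Run Avicel PH-101 alongside, centrifuge to look for residue, and compare glucose mass × 0.90 with dry mass. The kit sees only released glucose, and this soak leaves at least one batch of microcrystalline cellulose partly undissolved, understating glucan. Measure the other sugars separately, and exclude moisture, lignin, extractives and degradation before interpreting a gap. With no pellet and recovery matching Avicel's, keep the plan. Otherwise, try ball-milling plus a four-hour room-temperature soak, a remedy supported by that batch alone. Adopt it if glucose rises without other sugars falling, and register any remaining shortfall.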